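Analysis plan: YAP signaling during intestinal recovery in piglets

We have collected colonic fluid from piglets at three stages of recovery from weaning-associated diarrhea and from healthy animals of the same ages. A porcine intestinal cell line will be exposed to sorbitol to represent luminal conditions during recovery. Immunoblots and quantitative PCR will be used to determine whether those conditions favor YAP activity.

Phospho-YAP signals under osmotic stress arise from opposing pathways whose balance depends on dose. Twenty minutes in 0.1 M sorbitol lowers phosphorylation through OXSR1, seemingly independently of NLK, and target expression rises. Conventional doses of at least 0.2 M raise phosphorylation through LATS. Mouse colon healing after dextran sulfate sodium matches only the milder dose, so a borrowed protocol could give the wrong sign for piglets too.

We will therefore measure fluid osmolality first. For each stage, added sorbitol in mM will equal recovering minus healthy osmolality in mOsm/kg. The primary outcome will be phosphorylation at the sites corresponding to human S127 and S381, divided by total YAP, at 20 minutes against volume-matched controls. CTGF and CYR61 transcripts will test activation. A weak effect will not prompt a higher dose.

The mild response rests on sparse evidence from human lines, and findings differ between laboratories. We will check it at 0, 0.05, 0.1, 0.2 and 0.4 M, holding density and time constant. Any decrease should disappear with OXSR1 knockout and survive NLK knockdown.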